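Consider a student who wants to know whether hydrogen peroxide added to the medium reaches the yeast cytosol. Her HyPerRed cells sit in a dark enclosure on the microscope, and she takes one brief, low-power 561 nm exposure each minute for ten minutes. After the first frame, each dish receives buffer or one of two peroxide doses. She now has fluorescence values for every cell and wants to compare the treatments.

HyPerRed's brightness depends both on its oxidation and on how much of it remains unbleached. When strong blue light shines on it for minutes, bleaching can win. The trace may then stay flat for a couple of minutes, though that timing needs checking on each microscope, and afterward fall, faster in stronger light, even as peroxide rises. In that setting, you look for a smaller decline than in the insensitive C199S variant, and you divide by that control at each time and intensity.

Now ask what light her cells receive. They are in darkness apart from a few weak yellow-green exposures. There is no sustained blue light to wear the sensor down, so she can read the traces in the ordinary way.

She divides each cell's fluorescence by its first-frame value, plots the mean and uncertainty for each treatment, and compares the doses with buffer. If peroxide gets in, the traces should rise, and the larger dose should lie higher unless the sensor saturates. She reports that rise as a relative increase.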